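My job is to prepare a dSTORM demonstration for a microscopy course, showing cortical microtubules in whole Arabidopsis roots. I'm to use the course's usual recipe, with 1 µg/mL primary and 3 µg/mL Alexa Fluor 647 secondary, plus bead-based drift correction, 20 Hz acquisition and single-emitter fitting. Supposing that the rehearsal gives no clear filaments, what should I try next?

Drift is everyone's first suspect, but the beads will let me correct that.

I'm more interested in the quantity of label within a deep specimen that's analyzed flash by flash. Too many sources wash out one another's positions, through overlap and diffuse glow. The picture then looks poorly sampled, which tempts people to add even more.

For me, the overlap would come from bundles, and the glow from unfocused dye, since walls keep me from using proper TIRF. Stronger staining would worsen both, and I might abandon roots as unsuitable.

So I'll try much less secondary, because routine amounts can block reconstruction in roots. Other groups have had mixed outcomes, so I'll inspect the raw frames for haze and colliding blinks, and see whether dilution clears them. With the primary unchanged, I'll run 0.4, 0.1, 0.04 and 0.02 µg/mL. The class will get the most precise preparation that still shows uninterrupted filaments, probably at 0.04-0.1 µg/mL.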